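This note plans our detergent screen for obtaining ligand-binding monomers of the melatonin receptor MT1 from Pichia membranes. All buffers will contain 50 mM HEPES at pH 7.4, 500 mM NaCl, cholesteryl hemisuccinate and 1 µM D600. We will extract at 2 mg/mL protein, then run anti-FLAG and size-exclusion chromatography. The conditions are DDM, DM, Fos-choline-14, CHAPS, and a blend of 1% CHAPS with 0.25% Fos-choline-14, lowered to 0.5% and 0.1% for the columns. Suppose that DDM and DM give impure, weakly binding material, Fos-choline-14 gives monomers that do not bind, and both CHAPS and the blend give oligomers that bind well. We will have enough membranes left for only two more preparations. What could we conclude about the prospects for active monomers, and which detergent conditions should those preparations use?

The tempting conclusion is that MT1 binds ligand only as an oligomer, so that active monomers are out of reach. Yet the only monomers would have come from Fos-choline-14 alone, a harsh detergent that could both separate receptors and unfold them. Loss of binding and loss of oligomers would be confounded.

The blend might seem to settle this, since it contains Fos-choline-14 and still gives oligomers. However, its CHAPS to Fos-choline-14 ratio by weight is 1/0.25 = 4 during extraction and 0.5/0.1 = 5 on the columns. Both are rich in CHAPS, and the behaviour of a mixed micelle depends on its composition. The result would show that the receptor tolerates some Fos-choline-14, leaving the whole range between this blend and the pure detergent untested. Dissociation might occur before inactivation within that range, although the two could also coincide.

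Other explanations offer less to act on. Cholesteryl hemisuccinate, salt and ligand are common to all conditions, so their absence cannot explain the inactive monomers. Carryover of D600 could depress measured binding, but the well-binding oligomers would have had the same exposure. Returning to DDM or DM would repeat poor results, and a new detergent family would abandon the only pair known to supply both desired properties.

Active monomers would therefore remain possible, and both preparations should use blends richer in Fos-choline-14, run one after the other. The first should use 0.5% of each detergent for extraction and 0.25% of each on the columns, with everything else unchanged. If it gives active oligomers, the second should move to 0.25% CHAPS with 0.75% Fos-choline-14. If it gives inactive monomers, the second should retreat to 0.7% and 0.35%, respectively. Either would be halved for the columns, and a success should simply be repeated.

A larger monomer fraction is likely, but the odds that it binds well are only about even. Binding should be measured per amount of receptor across the size-exclusion fractions, so that trailing oligomers are not mistaken for active monomers.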